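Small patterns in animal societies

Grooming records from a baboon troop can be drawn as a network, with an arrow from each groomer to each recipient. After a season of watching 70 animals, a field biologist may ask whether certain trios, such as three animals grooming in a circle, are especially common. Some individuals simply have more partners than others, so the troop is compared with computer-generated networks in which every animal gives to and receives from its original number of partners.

The tempting approach is to generate one large batch and accept the printed p-value. However, most generators proceed by swapping the ends of arrows, with each network a modification of the last. Such a chain may dwell among similar arrangements, giving too narrow a spread and a misplaced mean. Two batches of 10,000 can then support very different conclusions. A sound analysis has five stages.

First, define the quantity. A trio's count is its number of occurrences, while its concentration is that number divided by all connected trios. Many programs test concentration. Since swapping changes the denominator, a trio can in principle be enriched on one measure and depleted on the other. Select one in advance and calculate both.

Second, and most importantly, replicate the randomization. Start at least four chains from different seeds, store every network's counts, and compare histograms, means, standard deviations and verdicts. A chain of N networks is worth about N/(1 + 2Σρ) independent ones, where ρ is the autocorrelation at each lag, although a stuck chain may look healthy alone. When chains differ, use more swaps before sampling and between samples. Alternatively, pair arrow ends at random and reject any invalid network outright, if time permits. Lasting disagreement leaves the question open.

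Third, read the probability from the samples as (b + 1)/(N + 1), where b is the number at or above the observation. Normal approximations fail for lopsided or many-peaked distributions. Probabilities smaller than about the reciprocal of the effective sample size are beyond reach.

Fourth, multiply each probability by the number of trio types tested, and examine correlations among their counts for redundant findings.

Finally, state the measure, generator settings, fold enrichment, empirical probability and range over chains.

Evidence for these failures comes from a limited set of directed networks, and their frequency in animal societies is unknown. Comparing chains can expose trouble in a given dataset, but cannot certify uniform sampling.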